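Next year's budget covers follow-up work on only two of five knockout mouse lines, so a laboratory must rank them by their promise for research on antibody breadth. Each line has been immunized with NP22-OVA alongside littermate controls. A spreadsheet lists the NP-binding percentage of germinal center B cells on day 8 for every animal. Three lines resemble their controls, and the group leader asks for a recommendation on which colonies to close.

Closing those three colonies could discard the very genes that restrain dominance. Dense NP confers high avidity, which leaves OVA binders at perhaps a fiftieth of the germinal center or less. Halving them therefore frees about one percentage point at most, and the NP readout looks unchanged. Sensitivity requires plentiful competitors.

Before ranking, reimmunize fresh cohorts with roughly NP3-OVA and NP9-OVA, verified in controls to favor OVA and NP respectively. Stain both specificities. Prioritize lines in which OVA/NP rises with the lighter conjugate and NP/OVA rises with the heavier one.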